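A yeast protein can form visible foci under mild heat, yet be missing from the stress granule pellet. The association probably comes apart when cells are broken open, since cross-linking them first can preserve it. The usual markers pellet regardless and give no warning.

I also read that a protein complex treated with the cross-linker DSSO can fall into halves on a native gel while remaining whole in solution. Possibly the reagent weakens an interface and electrophoresis finishes the job. In both cases, the test seems to undo the association it is testing for.

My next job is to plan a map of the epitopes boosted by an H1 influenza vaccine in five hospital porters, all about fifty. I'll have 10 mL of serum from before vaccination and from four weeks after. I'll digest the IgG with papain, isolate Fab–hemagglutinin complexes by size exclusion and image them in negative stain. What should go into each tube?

I too will be judging association after a separation, where short-lived contacts fare worst. My column is the lysis or the gel. My shaky complex is vaccine hemagglutinin carrying a Fab recalled from some childhood infection. At a dissociation rate of 0.001 per second, only 17% would last half an hour without rebinding. I could miss a boosted site, probably by this route, while tight binders made the map look fine.

Neither reading supplies my remedy, which comes from immunology and has only a little direct support. A recalled Fab can show up on a strain like its original target. I'll therefore use the vaccine hemagglutinin, one from the porters' school years and one from their twenties. Each tube gets 10 µg of a single antigen and about 500 µg of digest from a single bleed, making six per donor. I'll count a site as boosted if it appears or increases over baseline on any antigen.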